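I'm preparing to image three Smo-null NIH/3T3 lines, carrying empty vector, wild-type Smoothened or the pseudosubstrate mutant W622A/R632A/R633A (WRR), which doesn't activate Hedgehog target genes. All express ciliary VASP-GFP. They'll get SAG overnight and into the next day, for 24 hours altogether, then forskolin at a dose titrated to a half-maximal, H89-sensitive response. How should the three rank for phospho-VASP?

Saturation by forskolin is the first thing people would query, and your titration takes care of it. Look instead at how you would place the mutant: you know its effect on a late response and want its effect on an early one. A broken late response can coexist with an apparently intact early one, so the ranking doesn't automatically transfer.

Going by target genes, you would put WRR at the top beside empty vector. Its ciliary signal could then come out far below your prediction, and you might suspect swapped lines and discard good cells.

I would expect empty vector to be high, with wild type and WRR both low. WRR can keep suppressing this reporter while transcription stays off. That is an observation without a settled explanation, and labs have had mixed results, so verify it in your hands.

Collect RNA from parallel wells for Gli1, which only wild type should induce, and confirm comparable ciliary Smoothened in the expressing lines. For a mutant with impaired suppression, add A635S, whose new serine is intended to turn the pseudosubstrate into a substrate. It should sit above wild type, though not necessarily as high as empty vector. Rank the lines once for each readout, and report both rankings.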